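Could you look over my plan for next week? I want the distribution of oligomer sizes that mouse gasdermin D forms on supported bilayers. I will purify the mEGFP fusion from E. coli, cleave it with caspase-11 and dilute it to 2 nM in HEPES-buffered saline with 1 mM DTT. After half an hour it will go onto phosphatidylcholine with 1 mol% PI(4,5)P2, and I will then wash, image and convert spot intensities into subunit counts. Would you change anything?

Take the DTT out of your dilution and incubation buffers. With this protein at 2 nM, half an hour in 1 mM DTT leaves fewer spots on the washed bilayer. TCEP and 2-mercaptoethanol do the same, so swapping reagents won't help. An intensity histogram alone would hide the loss, because it includes only the spots that remain. Results vary from lab to lab, so I have built in a check of your own material.

1. Purify the full-length protein as usual. You can use 1 mM DTT at that stage, since protein made this way still binds membranes once cleaved and diluted.

2. Cleave one batch with caspase-11, saving some uncleaved protein to define background.

3. Dilute the cleaved protein to 2 nM in reductant-free buffer and divide it between two tubes. Add 1 mM DTT to one, confirm that the pH matches, and hold both for 30 minutes.

4. Apply each sample, and the uncleaved control, to bilayers made from the same lipid mixture. Keep washing, illumination and detection thresholds identical.

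5. Count spots and divide by the imaged area. If you dilute any sample further to resolve individual spots, multiply its density by that extra dilution factor.

6. Only then compare brightness and estimate oligomer sizes. You need both readings, because a normal count can conceal poor assembly. The C192A mutant, for example, reaches wild-type density on preformed bilayers yet forms mostly dimers and trimers.

DTT can go back into the assay only if the treated tube is well above background and at least equals the untreated tube in both density and brightness. Otherwise, collect your whole size distribution without it.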